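Can two negative results be little better than one? A blood culture may show nothing with two different stains and still grow yeast, possibly because sparse or clumped cells never reach the sampled drop. Changing the stain cannot reveal what isn't on the slide. In general, checks with a common starting point have common blind spots.

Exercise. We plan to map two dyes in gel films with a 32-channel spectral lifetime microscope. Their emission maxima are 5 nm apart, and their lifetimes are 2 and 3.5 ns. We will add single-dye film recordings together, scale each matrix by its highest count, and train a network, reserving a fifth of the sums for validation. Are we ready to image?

Solution. Training and validation both start from added recordings, so neither can expose anything that addition omits. The sums are the drop, and the real film is the culture bottle. In dye solutions, whole-matrix scaling can give large hidden biases, probably because the network learns fine spectral differences that mixtures don't reproduce. For films this is a suspicion, but it could mean a convincing map that understates either dye.

Before imaging, train a second version. Add the references first, discard dim channels using a fixed mask, and scale each remaining channel's decay to a peak of one, doing likewise for real pixels. Test both versions on mixed films of known composition. If the suspicion holds, the second should recover those compositions better.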